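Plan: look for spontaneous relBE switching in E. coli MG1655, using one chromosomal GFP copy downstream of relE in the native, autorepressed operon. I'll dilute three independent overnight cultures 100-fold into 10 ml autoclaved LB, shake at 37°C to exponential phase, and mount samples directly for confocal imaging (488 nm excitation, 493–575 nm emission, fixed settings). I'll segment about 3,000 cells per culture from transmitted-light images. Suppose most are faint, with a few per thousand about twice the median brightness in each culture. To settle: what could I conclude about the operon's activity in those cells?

The first thing to estimate is how much of your signal will be GFP. One copy in an autorepressed operon might yield roughly tens to a few hundred mature molecules per cell. Cellular flavins absorb at 488 nm and emit across your window, plausibly contributing the equivalent of tens to hundreds of GFP molecules. Autoclaved LB also fluoresces there, and mounting directly carries it onto the slide. Background could therefore match or exceed the reporter.

You will be selecting about ten cells from each 3,000, and a twofold excess in that extreme tail is well within what variation in autofluorescence, cell condition and focus could produce. Three cultures would reproduce such a tail just as faithfully as real switching. Conversely, if background makes up 90% of the median, a true doubling would require about elevenfold more GFP, so the ratio does not give you the size of any induction either.

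Even genuine GFP need not mean recent activation. A 100-fold dilution allows only about four or five doublings before mid-exponential phase. If roughly 5% of the inoculum failed to resume growth, those cells would now number a few per thousand and retain their overnight fluorescence while their neighbours diluted theirs. Stable GFP also accumulates when growth slows, and takes minutes to tens of minutes to mature, so it blurs brief bursts.

You could conclude only that rare cells are brighter in this channel, which does not establish higher relBE activity or switching. Image GFP-free MG1655 identically, wash both strains into a low-fluorescence medium, and maintain exponential growth for at least ten generations first. If the untagged strain has the same tail, it is background, and an emission scan can help confirm this. If the tail is reporter-specific, use time-lapse imaging to show increased GFP production after accounting for growth, ideally with a derepressed reporter as a positive control.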